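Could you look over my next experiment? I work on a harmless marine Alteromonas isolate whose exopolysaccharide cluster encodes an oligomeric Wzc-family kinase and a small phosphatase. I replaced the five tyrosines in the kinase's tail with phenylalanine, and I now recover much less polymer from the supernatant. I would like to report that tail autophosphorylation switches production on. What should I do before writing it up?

Establish the direction with the tyrosines left in place. Their hydroxyls may grip the neighboring subunit, and phenylalanine can break that grip just as phosphate does, so your mutant could be imitating the phosphorylated kinase.

Build a Walker A lysine-to-alanine mutant, a phosphatase deletion and the double mutant, then quantify polymer alongside the parent. If disabling the kinase raises output and losing the phosphatase lowers it, phosphorylation inhibits production. The opposite pattern supports your proposal. The double mutant should resemble the disabled kinase if the phosphatase works by undoing its activity.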